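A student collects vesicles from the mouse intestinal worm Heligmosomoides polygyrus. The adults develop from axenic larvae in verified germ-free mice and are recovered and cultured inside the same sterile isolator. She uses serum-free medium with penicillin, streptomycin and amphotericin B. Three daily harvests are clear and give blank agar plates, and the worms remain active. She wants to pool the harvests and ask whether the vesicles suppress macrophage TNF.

**1. When would these drugs and blank plates give false reassurance?**

They can mislead when worms come from an ordinary gut, with its resident microbes. Such worms may carry mycoplasma, which can survive washing and all three drugs, escape plating and endotoxin assays, and purify with vesicles. It can then raise particle counts and stimulate macrophages through TLR2. Those cultures call for ciprofloxacin in the washes and medium, together with a dedicated mycoplasma test on each day's harvest.

**2. Does that source of contamination exist here?**

No, it does not. The larvae were axenic, their hosts were germ-free, and the adults never left the isolator. There was no gut community from which to acquire mycoplasma. Her usual drugs and plating are appropriate, and adding ciprofloxacin would introduce a drug with uncertain effects on vesicles for no expected benefit. Normal aseptic handling and routine screening of her macrophages still apply.

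**3. How should she complete the experiment?**

She should go ahead as planned. First, she should end collection before the worms lose motility or show damage, keeping only harvests with blank plates.

Next, she should clear eggs and debris and isolate vesicles by size exclusion or ultracentrifugation. The choice matters relatively little. She should confirm that portions from different days have similar activity, pool them, and report counts as particles, since some objects will not be vesicles.

She should then measure endotoxin in the final stock, because even sterile reagents can contain it. Exposure per well equals the stock concentration multiplied by the fraction of well volume added. Adding 10 µL in a final 200 µL gives one twentieth of the stock concentration.

Finally, she should compare TNF from lipopolysaccharide-stimulated macrophages with and without vesicles. Her controls should include untreated cells, vesicles alone, vesicle-depleted fractions and worm-free medium processed in the same way.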